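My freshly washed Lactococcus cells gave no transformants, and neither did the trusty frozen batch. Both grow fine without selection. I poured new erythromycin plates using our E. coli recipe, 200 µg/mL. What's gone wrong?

Your plates almost certainly have too much erythromycin. Lactococcus is normally selected at about 5 µg/mL, so 200 is forty times the usual dose. E. coli needs that much because its outer membrane keeps the drug out. Both batches failing on the same new plates fits this well.

Pour GM17 agar (M17 with 0.5% glucose) at 5 µg/mL, which is 0.5 mL of a 10 mg/mL stock per litre, added at about 50 °C. Use 1 to 2 µg/mL for single-copy integrations. If you have any recovery mixture left in the fridge, plate it now.

Otherwise, repeat the pulse and recover for two hours at 30 °C in GM17 with 0.5 M sucrose, 20 mM magnesium chloride and 2 mM calcium chloride. If your erm marker is inducible, about 50 ng/mL erythromycin during recovery helps. Allow two to three days for colonies.

Include a known good plasmid and a no-DNA control, and streak a resistant strain on the new plates if you have one. If only the control plasmid works, check your DNA and whether its origin replicates in Lactococcus. If neither works but the resistant strain grows, look at the pulse settings and recovery medium. There's no reason to discard either batch of cells yet.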